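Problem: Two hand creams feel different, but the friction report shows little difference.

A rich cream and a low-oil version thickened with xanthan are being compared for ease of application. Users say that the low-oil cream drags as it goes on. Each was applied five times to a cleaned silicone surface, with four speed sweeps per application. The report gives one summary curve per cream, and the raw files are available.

Most people first tighten the averages by excluding the opening sweep as running-in. That can hide the difference further, because rubbing changes creams and the gum-thickened one may lose friction faster.

Keep that sweep. At each speed, calculate the mean and standard deviation across the five applications, separately for each sweep number. Compare first with first for freshly applied cream, and matching later sweeps for rubbed-in cream. This behavior needs checking in cosmetics, so see whether high initial friction returns with every application. A drop confined to new silicone suggests surface conditioning.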